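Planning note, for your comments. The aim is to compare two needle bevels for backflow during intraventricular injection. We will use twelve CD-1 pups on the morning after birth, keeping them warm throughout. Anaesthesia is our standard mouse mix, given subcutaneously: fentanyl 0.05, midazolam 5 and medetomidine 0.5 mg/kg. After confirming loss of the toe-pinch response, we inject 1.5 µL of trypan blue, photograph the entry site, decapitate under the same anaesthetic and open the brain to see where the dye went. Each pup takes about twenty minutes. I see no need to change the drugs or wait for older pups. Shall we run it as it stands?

The first thing I wonder about is using an adult mixture in newborns, whose drug clearance and respiratory control are immature. Prolonged sedation, poor nursing and rejection by the dam would matter in a recovery experiment, but these pups are killed under the same anaesthetic after about twenty minutes. Slow clearance should, if anything, help cover that interval, and you are already keeping them warm.

Could a pup be still without being adequately anaesthetised? Sedation or chilling can look like anaesthesia, but you are testing a noxious stimulus in a warm animal, and the mixture includes two analgesic drugs. Respiratory depression remains possible and might alter intracranial pressure, yet the exposure is short and common to both bevel groups. I see no good reason there to change drugs or use older animals.

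Then there is the readout. A clean entry site could mean a good seal, but also a blocked needle that delivered nothing. Surface dye could reflect the bevel, or a tip that stopped too shallow. Opening each brain largely resolves both, because you will see whether dye reached the ventricle. The volume is within the usual range for neonatal ventricular injection, and trypan blue toxicity has little time to matter. Six pups per bevel will reveal only a fairly large difference, so similar results would not establish equivalence, but that is reasonable for a practical comparison.

Yes, I would run it as it stands under your approved protocol. I am fairly confident that neither the age nor the anaesthetic will undermine this short terminal comparison.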